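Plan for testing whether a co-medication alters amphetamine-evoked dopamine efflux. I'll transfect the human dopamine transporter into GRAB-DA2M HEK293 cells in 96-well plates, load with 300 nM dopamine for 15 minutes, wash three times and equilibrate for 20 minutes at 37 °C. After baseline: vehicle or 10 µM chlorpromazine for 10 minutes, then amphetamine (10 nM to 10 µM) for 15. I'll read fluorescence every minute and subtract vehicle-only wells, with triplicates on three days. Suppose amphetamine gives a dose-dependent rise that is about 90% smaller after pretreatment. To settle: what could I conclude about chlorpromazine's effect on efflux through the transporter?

Efflux assays were traditionally built around radiolabelled substrate or electrochemical detection, where a drug's receptor pharmacology has little bearing on the detector. This version relies on the same independence, but GRAB-DA2M is an engineered D2 receptor that retains its ligand-binding pocket, and chlorpromazine is a potent D2 antagonist.

At 10 µM, chlorpromazine is roughly a thousandfold or more above its D2 dissociation constant. Even if the engineered sensor bound it a hundredfold less tightly, the dopamine response curve would shift about tenfold or more, enough to erase most of a subsaturating signal. Subtracting vehicle wells cannot correct this. Chlorpromazine may also inhibit the transporter at micromolar concentrations, but that effect would be hidden behind the blocked sensor.

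Amphetamine could conceivably activate the sensor directly, but it has very little D2 affinity and is unlikely to explain the rise over this range. Wells without dopamine loading would check that minor possibility.

Nothing can therefore be concluded about chlorpromazine's effect on efflux, because a 90% loss of signal is expected even if efflux is unchanged. Dopamine concentration-response curves in transporter-free sensor cells, with and without 10 µM chlorpromazine, should confirm the blockade. Efflux itself should be measured by tritiated dopamine release or HPLC of the supernatant, including chlorpromazine-only wells and a transporter blocker to define the specific component.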